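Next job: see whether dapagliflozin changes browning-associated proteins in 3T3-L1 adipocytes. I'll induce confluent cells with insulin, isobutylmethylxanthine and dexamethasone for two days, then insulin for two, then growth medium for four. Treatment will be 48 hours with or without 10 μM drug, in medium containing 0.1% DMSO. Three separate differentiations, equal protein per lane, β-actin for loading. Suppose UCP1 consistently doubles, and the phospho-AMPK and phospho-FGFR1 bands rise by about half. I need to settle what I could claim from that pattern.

Let's start with what else touches these cells. DMSO can affect membranes and differentiation, but 0.1% is mild and both arms receive it, so it would need a strong interaction with the drug to explain a doubling. That is unlikely. Isobutylmethylxanthine raises cAMP and could induce UCP1, but we remove it six days before treatment, and both arms share the same induction, insulin and serum history.

Next we look at the denominator. β-actin falls as adipocytes mature, but it would have to halve to manufacture our UCP1 result. That is unlikely over two days in differentiated cells, and we would see it with equal protein loaded. Actin cannot tell us about total AMPK or FGFR1, though, and a 50% rise in either could explain its phospho-band.

Finally, UCP1 is scarce in 3T3-L1 cells, so we should check the band against brown fat lysate. Twice a small amount may still produce little heat.

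We can claim that 10 μM dapagliflozin roughly doubles UCP1 protein and raises phospho-AMPK and phospho-FGFR1 levels relative to vehicle, consistent with a browning-like response. We would need total-protein blots for AMPK and FGFR1 to claim increased fractional phosphorylation, respirometry to claim thermogenesis, and inhibition or knockdown to show that FGFR1, AMPK or SGLT2 mediates the effect.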